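A barrier can defeat a perfectly good reagent. Brief acid treatment opens several bacteria well for protein analysis, yet in *Staphylococcus aureus* it yields far fewer identified peptides than beating with beads, possibly because the wall is incompletely disrupted.

Similarly, *E. coli* mutants unable to make a wall ingredient survive when fed it, whereas feeding fails to yield such mutants in *Vibrio natriegens*, which possibly cannot import it. Both methods assume an access that may be missing.

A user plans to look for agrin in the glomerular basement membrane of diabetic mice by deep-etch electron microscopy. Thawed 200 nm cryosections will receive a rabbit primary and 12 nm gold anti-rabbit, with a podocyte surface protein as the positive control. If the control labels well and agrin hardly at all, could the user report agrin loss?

We would advise against it. The gold, like the acid or the nutrient, has an obstacle to pass, and the surface control never tests that passage. Even normal agrin can label sparsely despite good fluorescence, probably because dense matrix hinders the conjugate. Diabetes could be blamed for a detection failure.

Grinding would destroy the structure you want to see, so plan three antibody layers instead. After the primary, apply unconjugated goat anti-rabbit, initially for two to three hours, then gold anti-goat at about 1:15 for two hours, washing between layers. Block with IgG-free BSA, never goat serum. Interpret low counts only when healthy kidney labels well alongside and no-primary sections are clean.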